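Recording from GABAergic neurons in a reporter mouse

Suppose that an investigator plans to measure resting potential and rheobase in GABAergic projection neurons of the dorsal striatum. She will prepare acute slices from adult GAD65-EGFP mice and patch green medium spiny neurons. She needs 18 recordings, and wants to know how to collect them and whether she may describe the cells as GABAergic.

She may describe them that way. Medium spiny neurons are the principal neurons of the striatum, and they are themselves GABAergic. Their transmitter is established independently of any reporter, so the description holds whatever causes a particular cell to express EGFP.

The same inference fails where a reporter also marks excitatory principal neurons. In basolateral amygdala slices from AAV-injected VIP-IRES-cre::GAD65-EGFP mice, about a quarter of the green cells one patches are principal neurons, and about a third of green cells stain for CaMKII. Work on interneurons there calls for local co-staining and independent identification of each cell. In the striatum, a green principal neuron is exactly the GABAergic cell that the investigator wants. Excluding CaMKII-positive cells would even work against her, since medium spiny neurons normally express that protein.

The ordinary procedure therefore applies.

1. Locate the dorsal striatum beneath the corpus callosum under transmitted light.

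2. Choose a healthy, medium-sized green soma below the cut surface, and establish a whole-cell recording with a potassium-based internal solution.

3. Read the resting potential shortly after break-in, with no holding current.

4. Apply a series of hyperpolarizing and depolarizing current steps. Medium spiny neurons show a very negative resting potential, inward rectification and a long delay before the first spike near threshold. As in any striatal recording, set aside cells that plainly belong to another class.

5. Take rheobase as the smallest step that evokes a spike, keeping step duration the same for all cells.

6. Apply the usual limits on access resistance and stability, and distribute the recordings across several animals.

The schedule needs only the normal allowance for rejected recordings, and no additional staining is required. The investigator should collect her 18 cells and report them as GABAergic medium spiny neurons.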